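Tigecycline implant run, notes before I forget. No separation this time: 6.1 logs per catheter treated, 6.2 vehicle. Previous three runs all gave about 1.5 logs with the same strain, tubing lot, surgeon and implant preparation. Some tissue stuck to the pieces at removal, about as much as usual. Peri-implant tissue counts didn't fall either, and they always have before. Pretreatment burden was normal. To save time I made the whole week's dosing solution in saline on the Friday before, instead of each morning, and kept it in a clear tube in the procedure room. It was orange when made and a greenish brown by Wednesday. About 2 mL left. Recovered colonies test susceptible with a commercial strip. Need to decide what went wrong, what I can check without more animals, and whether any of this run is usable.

Almost certainly my tigecycline oxidised. It degrades quickly in solution, greenish brown is the warning sign, and failure in both tissue and catheters fits inactive drug.

1. I'll freeze the leftover in the dark, then compare it with fresh drug by broth MIC against a susceptible control, using broth under 12 hours old. A much higher MIC confirms lost potency, though not how much remained on each dosing day. LC-MS is an alternative.
2. If potency is intact, I'll check dose calculations, dosing records and the powder lot.
3. I'll go back to making it just before dosing, protected from light, and discard anything discoloured.

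The treated arm says nothing about efficacy, so I'll record it as a dosing deviation and exclude it. Vehicle and pretreatment counts remain usable as model data.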